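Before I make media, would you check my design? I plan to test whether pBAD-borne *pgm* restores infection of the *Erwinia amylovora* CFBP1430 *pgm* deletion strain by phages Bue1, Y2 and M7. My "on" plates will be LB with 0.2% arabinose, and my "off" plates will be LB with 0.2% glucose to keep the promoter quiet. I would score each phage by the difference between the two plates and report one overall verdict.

Both sugars affect this mutant without the gene. On LB, 0.2% arabinose restores infection by Bue1, though not by Y2, while glucose blocks infection by M7. Your design could therefore credit *pgm* for Bue1 and M7 differences caused by the medium.

1. Use plain LB for the uninduced plates. If you keep glucose as an extra condition, test it on the plain mutant too.
2. Plate the empty-vector mutant, the complemented mutant and the wild type with and without arabinose, from one stock and one LB batch. The empty vector matters most, because the wild type is sensitive either way.
3. Spot dilutions of all three phages and count each separately.
4. Where the induced empty vector stays resistant, as expected for Y2, credit restored infection to the gene. Where it gives plaques, as expected for Bue1, credit only the complemented strain's gain in titer. Uninduced rescue also counts if the empty vector gives none.

If Bue1 shows no gain, that comparison is uninformative, and a native promoter is the first thing to try. Give each phage its own verdict.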